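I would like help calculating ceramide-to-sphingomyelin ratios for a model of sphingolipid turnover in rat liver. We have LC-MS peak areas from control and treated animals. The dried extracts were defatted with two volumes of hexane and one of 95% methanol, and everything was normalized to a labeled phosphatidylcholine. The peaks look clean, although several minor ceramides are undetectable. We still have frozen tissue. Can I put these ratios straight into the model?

Your ratios are probably too low, so remeasure them before modeling. With 5% water in the methanol, ceramides lose over half the signal they would give with anhydrous methanol. Sphingomyelin and your phosphatidylcholine standard stay in the methanol, so normalization misses the loss. It has no evident chain-length trend, which means a normal-looking ceramide profile offers no reassurance.

Extract fresh 3 mg portions after adding deuterated ceramide and a sphingomyelin standard. Partition each dried extract between 2 mL of hexane and 1 mL of methanol with just 2% water. That lowers the ceramide penalty to about a quarter, still removes most triglycerides and cholesteryl esters, and retains phospholipids and hexosylceramides. Vortex three times for 30 seconds, centrifuge for five minutes, and dry the lower phase under nitrogen at 30°C. Quantify each class against its own standard, then form the ratio.

Do not rescale the old data with my rough figures, which are unverified for liver. Measure both phases of a pooled extract to confirm that each standard partitions like its class.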